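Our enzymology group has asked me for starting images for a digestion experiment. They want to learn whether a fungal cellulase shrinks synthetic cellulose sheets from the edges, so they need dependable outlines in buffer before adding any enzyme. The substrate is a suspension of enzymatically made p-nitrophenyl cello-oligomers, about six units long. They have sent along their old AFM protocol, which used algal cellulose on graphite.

I need mica for this substrate. Graphite can give soft, round, badly traced features of convincing height, which would make my starting edges unreliable. I will dry 60 µL of a 4 mg/mL aqueous suspension on 1 cm² of fresh mica for 16 hours, rinse it, and rehydrate it in 50 mM sodium acetate, pH 5.0. Then I will tap gently over isolated sheets. Evidence here is sparse and drying has unknown effects, so I will confirm that the edges survive repeated enzyme-free scans and report how the sheets were mounted.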